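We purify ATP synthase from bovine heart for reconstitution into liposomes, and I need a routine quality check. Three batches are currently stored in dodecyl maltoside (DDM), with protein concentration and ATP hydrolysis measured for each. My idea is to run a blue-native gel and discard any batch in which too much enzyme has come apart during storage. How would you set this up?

Make high-resolution clear-native PAGE your batch test. Coomassie G-250 can separate F1 from Fo during the analysis itself, so you might discard good enzyme. No dependable figure exists for that loss, and exchanging detergents leaves the dye untested.

Prepare a cathode solution of 0.02% DDM, 0.05% sodium deoxycholate, 15 mM bis-tris and 50 mM Tricine, and an anode solution of 50 mM bis-tris-HCl, each around pH 7.0. Equalise detergent-to-protein ratios and add glycerol and Ponceau S, leaving Coomassie out entirely. Run a 3–12% gel in the cold without losing the front. Pure enzyme needs less than the usual 5–10 µg of extract, so load a dilution series.

Blot for ATP5A and score each batch roughly as the 610 kDa signal over the lane total. Verify that band with an ATP8 antibody, and include fresh heart mitochondrial extract as a reference. Free F1, near 390 kDa, also hydrolyses ATP, so activity alone cannot establish integrity. To see whether the dye harms your preparation, compare one aliquot across both gel systems.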